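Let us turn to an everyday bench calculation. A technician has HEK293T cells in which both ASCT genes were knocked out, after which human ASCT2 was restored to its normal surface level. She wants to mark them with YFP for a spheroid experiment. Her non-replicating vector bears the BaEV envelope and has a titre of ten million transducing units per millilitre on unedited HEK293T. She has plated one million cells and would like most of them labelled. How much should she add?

Ask which receptor the cells have. Had she restored only human ASCT1, the stated titre could overestimate entry about a thousandfold, however well the cells fused, and she would need a pilot or another envelope. But she restored ASCT2, the same receptor that dominated the titration, so the ordinary calculation holds. For an MOI of 3, she needs three million transducing units, which is 0.3 millilitres. She can add that, expect most cells to become fluorescent, and confirm it with her routine flow check a few days later.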